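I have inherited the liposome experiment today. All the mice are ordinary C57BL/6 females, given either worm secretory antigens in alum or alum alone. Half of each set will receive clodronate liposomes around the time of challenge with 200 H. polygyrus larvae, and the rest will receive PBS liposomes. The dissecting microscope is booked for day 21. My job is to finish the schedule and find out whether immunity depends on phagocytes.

What must these mice get through before day 21? Larvae tear out of the gut wall around days 7–9, when unvaccinated CCR2 knockouts can die with intestinal bleeding. Vaccination spares those knockouts, but with clodronate I could lose over half of even my vaccinated animals. A final count alone could leave me little to compare.

That estimate rests on little evidence, so I will pilot depletion in unvaccinated, vaccinated and uninfected mice. The last will reveal harm from clodronate itself. I need agreed humane endpoints, close checks of weight, pallor, posture and faecal blood on days 6–10, and necropsies.

If losses appear, I will collect matched groups on days 5–6 for larval establishment and intestinal depletion. Expulsion cannot be judged that early.

My late comparison will be vaccinated clodronate versus vaccinated PBS mice, as a burden difference with a confidence interval. Alum-only PBS mice will verify the challenge. Survival goes beside every count, since worm-free survivors cannot speak for the dead. I will mark any lost group unavailable and drop the interaction test.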